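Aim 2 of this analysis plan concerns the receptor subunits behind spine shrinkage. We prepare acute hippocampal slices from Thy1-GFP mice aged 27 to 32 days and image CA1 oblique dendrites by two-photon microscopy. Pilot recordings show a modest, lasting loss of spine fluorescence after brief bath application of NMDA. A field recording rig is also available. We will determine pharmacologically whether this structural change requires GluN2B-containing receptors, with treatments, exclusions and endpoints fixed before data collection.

Our endpoint is spine size, which NMDA can reduce through agonist binding and the GluN2B tail without ion flow. The customary inhibitor, Ro 25-6981, acts at the amino-terminal domain and can halve the current while sparing shrinkage, so it risks a false negative. Ifenprodil shares that site. We will therefore use conantokin-G, which competes at the GluN2B glutamate site.

**Acquisition.** Slices will receive 2 µM conantokin-G or vehicle for 40 minutes before recording and throughout imaging. We will follow about 15 spines across several dendritic segments, collecting stacks every 4 minutes. A 30-minute baseline will precede 20 µM NMDA for 3 minutes, and imaging will continue for an hour.

**Analysis.** Relative volume will be F/F₀, where F is integrated spine fluorescence after background subtraction and correction for overall brightness changes, and F₀ is its baseline mean. Because control spines should lose only about a seventh of their volume, experiments with fitted baseline drift above 7% will be excluded. We will compare animal means at 50–60 minutes, starting with eight or nine mice per group and adjusting for pilot variance. Substantially less shrinkage with peptide will support GluN2B dependence.

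**Controls.** D-APV should prevent shrinkage, and MK-801 should spare it. Protection by MK-801 would suggest a need for ion flow, making allosteric inhibitors worth testing. If conantokin-G fails to protect, we will check it on field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin, expecting roughly two-thirds inhibition. This check establishes only that the peptide is active.

**Interpretation.** We will not assign a receptor assembly, since conantokin-G also inhibits mixed GluN2A/GluN2B receptors and its selectivity is incompletely characterized. Stronger confirmation would require GluN2B deletion or tail replacement. Synaptic depression will not serve as a surrogate, because GluN2A inhibition reduces it while sparing shrinkage.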